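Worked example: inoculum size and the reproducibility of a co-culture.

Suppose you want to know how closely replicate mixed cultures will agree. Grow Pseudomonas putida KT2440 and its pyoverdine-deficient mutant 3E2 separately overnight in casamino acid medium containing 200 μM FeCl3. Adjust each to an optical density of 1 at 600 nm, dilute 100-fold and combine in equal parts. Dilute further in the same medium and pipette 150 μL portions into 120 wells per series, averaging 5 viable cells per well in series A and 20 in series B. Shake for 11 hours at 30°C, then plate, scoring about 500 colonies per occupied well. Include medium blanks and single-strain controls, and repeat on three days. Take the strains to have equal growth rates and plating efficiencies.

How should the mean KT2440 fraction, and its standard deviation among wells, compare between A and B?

The figures 5 and 20 are averages, and treating the actual founder numbers as Poisson assumes that cells arrive independently. To upset the comparison, many cells would have to travel in single-strain clumps, or delivery would have to be grossly uneven. Well-mixed, highly diluted P. putida should be mostly single cells, and a pipetting error of a few percent is small beside Poisson variation of 45% in A and 22% in B. Volume errors also affect both strains alike. Random sampling is therefore a sound approximation.

Neither strain has an advantage, so the expected KT2440 fraction is 0.5. For a well with n founders, sampling gives that fraction a variance of 1/(4n). Averaging over occupied wells gives starting standard deviations of about 0.25 in A and 0.11 in B.

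Growth adds further spread, because a lineage that happens to divide early keeps its lead. If divisions occur entirely at random, the total variance approaches 1/[2(n + 1)], giving standard deviations of about 0.31 and 0.16. More regular division times add less. Scoring 500 colonies contributes an error of only about 0.02, which barely changes these figures when the variances are added.

Both series should therefore have a mean KT2440 fraction near 0.5, but the standard deviation should be about twice as large in A, roughly 0.25 to 0.31 against 0.11 to 0.16 in B. Quadrupling the inoculum halves the scatter.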